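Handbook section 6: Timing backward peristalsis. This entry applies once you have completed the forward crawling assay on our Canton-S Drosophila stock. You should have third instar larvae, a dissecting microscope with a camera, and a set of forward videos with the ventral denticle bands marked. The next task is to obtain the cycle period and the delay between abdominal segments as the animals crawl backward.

1. Loop one filament of dental floss around the thorax of a rinsed, blotted larva. Constriction induces 3–10 successive backward waves, whereas waiting rarely gives more than two and pokes wear off.
2. Tighten an overhand knot until it indents without cutting, trim it, and **leave it on**, because the stimulus must persist. Pilot the tension, which is not standardized. If peristalsis stops, start again more gently with another animal.
3. Place the larva on thin 0.8% agarose and invert the dish to expose the denticles. Allow 30 seconds to settle, then film 1–2 minutes at 30 frames per second.
4. Choose straight bouts of at least three waves, since bending distorts lengths.
5. Compute multitaper coherence of A1–A7 lengths with A7 at its dominant frequency f, checking significance to exclude unreliable phases. The period is 1/f, typically near two seconds.
6. Divide unwrapped phases in degrees by 360f and regress against segment number. The slope's magnitude is the delay.
7. Record the crawling as constriction-induced. Abdominal phasing resembles the isolated nervous system's, but spontaneous speed could differ.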